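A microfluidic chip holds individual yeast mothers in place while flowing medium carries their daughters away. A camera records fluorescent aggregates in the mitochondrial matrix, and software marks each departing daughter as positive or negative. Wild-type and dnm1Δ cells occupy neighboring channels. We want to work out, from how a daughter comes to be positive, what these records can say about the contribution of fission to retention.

Comparing the two channels directly confounds fission with shape. If n aggregates each escape independently with probability p, then P(positive daughter) = 1 − (1 − p)ⁿ.

Losing fission should slow clustering, raising n and therefore P. But dnm1Δ also forms nets that gather aggregates, lowering n and potentially canceling or reversing that rise.

Nets require fusion, so load tubular dnm1Δ fzo1Δ cells and compare them with wild type, recognizing that this tests fission and fusion together. Aggregates can still meet through the matrix, so add dnm1Δ mgm1Δ, whose presumably discontinuous matrix should raise P further.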